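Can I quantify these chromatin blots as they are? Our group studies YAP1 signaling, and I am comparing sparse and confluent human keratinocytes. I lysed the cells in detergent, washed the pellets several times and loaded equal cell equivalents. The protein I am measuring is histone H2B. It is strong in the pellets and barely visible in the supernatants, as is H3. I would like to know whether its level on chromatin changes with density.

Yes, go ahead. Measure unsaturated H2B bands per cell equivalent across replicates, with H3 alongside.

Extraction losses threaten loosely attached regulators such as YAP1. Standard fractions can track its localization, but if it images as nuclear and blots as soluble, or must stay on chromatin through harsh washes, you would crosslink intact cells with cleavable DSP. Experience with that loss is mixed across labs, so check against immunofluorescence if you ever probe for YAP1.

Your target is a core histone, held tightly in nucleosomes, and your nearly empty supernatants fit that. It needs no crosslinking.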